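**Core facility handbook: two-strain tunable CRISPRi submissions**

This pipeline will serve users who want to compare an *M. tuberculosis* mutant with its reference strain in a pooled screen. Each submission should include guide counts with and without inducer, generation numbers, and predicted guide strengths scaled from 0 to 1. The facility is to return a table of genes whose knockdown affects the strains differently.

1. Calculate log2 fold changes at matched generations, so that depletion is comparable.
2. Preserve flat, strongly depleted genes. Some already sensitive genes that become more sensitive in the mutant look like this, and area between curves can miss them.
3. Fit the Bayesian model f(s) = B/(1 + exp(−H(s − M))), with strength s, plateau B, steepness H and midpoint M. Leave f(0) unfixed and permit negative M, so curves can start near their plateau.
4. Compute area and f_mutant(0) − f_reference(0). Accept either 95% posterior interval excluding zero, because each score finds genes the other does not.
5. For zero-strength-only calls, which may be unstable, check whether several raw weak guides show consistently larger strain gaps than depletion-matched guides from uncalled genes.

Users may ask why area misses these genes. One possibility is that both curves lie near a fitness floor, so averaging dilutes a difference limited to weak guides. The procedure does not depend on that explanation being right. Deliver the union as candidates, and name the calling score for each gene.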